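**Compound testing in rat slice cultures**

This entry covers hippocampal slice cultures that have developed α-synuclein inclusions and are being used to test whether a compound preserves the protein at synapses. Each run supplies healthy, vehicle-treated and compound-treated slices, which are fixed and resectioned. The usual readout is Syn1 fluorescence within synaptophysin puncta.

1. Stain alternate sections with Syn1 and a C-terminal antibody. Aggregation may cover Syn1's site, residues 91–99, so changing accessibility could resemble either loss or rescue.
2. Express each antibody's background-subtracted intensity as a percentage of its own healthy control, because antibodies differ in brightness.
3. Compare intensities before positive counts, because slight fading can drop many puncta below a cutoff.
4. Accept depletion or rescue when both antibodies show it. Flag Syn1-only changes as possible masking, since these stains cannot prove the cause.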